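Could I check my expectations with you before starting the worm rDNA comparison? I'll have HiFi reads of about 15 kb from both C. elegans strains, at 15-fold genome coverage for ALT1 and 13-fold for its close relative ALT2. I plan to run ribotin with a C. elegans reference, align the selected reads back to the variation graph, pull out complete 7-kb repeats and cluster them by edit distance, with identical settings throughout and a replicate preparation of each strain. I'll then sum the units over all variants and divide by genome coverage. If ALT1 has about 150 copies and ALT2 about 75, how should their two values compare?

ALT1 should come out at about twice ALT2. Dividing by each strain's own genome coverage takes care of the 15-fold versus 13-fold difference, and summing over variants means it hardly matters how the clustering splits them.

The thing I'd think about is that you're counting only complete repeats, so the partial units at the read ends are lost. With a fixed start point for the unit, a 15-kb read holds about 2.1 repeats' worth of sequence but yields, on average, only about 1.1 complete ones. You'd therefore recover a little over half, giving values of roughly 80 and 40.

Could that distort the comparison? It would if the strains differed appreciably in read length or repeat size, but yours match on both. The arrays are also far longer than a read, at roughly 1,050 and 525 kb, so their edges contribute very little. The same factor applies to both strains and cancels, leaving you a ratio near 2:1, with your replicates showing the scatter around it.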